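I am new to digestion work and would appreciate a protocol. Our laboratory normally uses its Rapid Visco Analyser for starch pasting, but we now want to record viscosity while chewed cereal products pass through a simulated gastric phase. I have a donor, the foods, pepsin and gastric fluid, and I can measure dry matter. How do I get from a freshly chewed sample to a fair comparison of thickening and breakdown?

Most people would put the bolus in the normal cup, perhaps shaving the paddle to prevent jams. However, a bolus holds together, and a smooth wall lets it ride around unmixed. Breakdown is delayed and the reading poorly reflects the digest. A smaller paddle probably worsens this, because the lump needs to be forced against something stationary.

1. Leave the paddle intact and mount three plastic baffles, 1 × 1 × 50 mm each, vertically on the cup wall at 120° intervals. This is the essential change, and it closes the narrowest gap from 1.9 mm to around 1 mm. Test for free turning and for adhesion in warm acid. Beware of hard particles, which could jam it.
2. Throw away the donor's first three boluses while chewing and saliva flow stabilise, then determine bolus dry matter for every food.
3. Weigh out a bolus mass in grams of 3.1 divided by the dry matter fraction. Bring it to 25% solids with water, then dilute 1:1 with gastric fluid containing pepsin and sufficient acid for pH 3. You will have about 25 ml.
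4. Program 120 minutes at 37 °C and 120 rpm, with readings every second from the start.
5. Do a pilot and look for food riding on the paddle, which a quiet trace cannot rule out. These settings have had little testing, so alter the baffles or speed if necessary. Then lock them and run triplicates in random order.
6. Compare final baseline viscosities as relative values, since baffles change the calibrated geometry. Expect an early fall and possibly a later rise.
7. Record when spikes disappear from the unsmoothed trace. They probably reflect fragments above roughly 2 mm catching, and indicate relative breakdown speed without sizing or counting pieces.
8. Verify breakdown by neutralising with bicarbonate and wet-sieving the same day through meshes from about 3 mm to 0.25 mm.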